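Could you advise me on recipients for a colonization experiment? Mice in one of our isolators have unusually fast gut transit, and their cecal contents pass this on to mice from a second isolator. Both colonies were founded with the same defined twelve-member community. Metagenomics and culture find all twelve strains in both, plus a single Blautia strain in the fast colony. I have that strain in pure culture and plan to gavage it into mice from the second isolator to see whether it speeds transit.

Your chosen recipients are suitable. A single isolate can fail after whole contents succeed when it depends on partners that the recipient lacks. That is when it pays to add isolates back to antibiotic-treated mice from the affected colony. Your recipients already carry every other member of the donor community, so no partner is missing.

Randomize cages from the second isolator to Blautia or saline, and house the groups separately. Confirm colonization by qPCR, and measure transit alongside the fast colony. If the strain reaches donor abundance, interpret the comparison with saline as usual.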